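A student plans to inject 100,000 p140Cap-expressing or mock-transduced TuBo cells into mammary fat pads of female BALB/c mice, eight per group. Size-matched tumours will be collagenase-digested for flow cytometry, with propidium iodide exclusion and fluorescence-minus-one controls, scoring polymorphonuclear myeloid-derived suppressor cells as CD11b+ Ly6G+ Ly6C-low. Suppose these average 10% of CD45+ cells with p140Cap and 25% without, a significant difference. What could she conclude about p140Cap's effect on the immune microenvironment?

Let's start with what the percentages require. In mock tumours we have 25 gated cells for every 75 other leukocytes, or one to three. With p140Cap we have 10 for every 90, or one to nine. Could the gated population be unchanged and merely diluted? The other leukocytes would have to triple in tumours of the same size. Some extra lymphocyte infiltration is plausible, but tripling the whole remainder is a demanding explanation, and would itself be a substantial immune change. Counts per gram would separate the two.

Next we can ask whether processing creates the gap. Granulocytes are fragile, and those that die during roughly an hour of digestion disappear from the propidium iodide-negative gate. To turn 25% into 10%, though, their recovery relative to other leukocytes would have to be threefold worse in one group. With the same digestion and size-matched tumours, that is unlikely. Size matching also removes the obvious effect of tumour burden on granulocyte recruitment, although we should note the harvest days if one group grows more slowly.

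Finally, what have we counted? CD11b+ Ly6G+ Ly6C-low is the conventional gate for polymorphonuclear myeloid-derived suppressor cells, but ordinary neutrophils fall in it too. Suppressive activity is plausible in a mouse mammary tumour, and this overlap limits the name we give the cells without affecting the measured difference.

She can conclude that p140Cap expression in TuBo cells changes the immune infiltrate, lowering the share of cells with this granulocytic suppressor phenotype by 15 percentage points, or 60%, at comparable tumour size. That is consistent with a less immunosuppressive microenvironment. To claim reduced suppression itself, she would need to test sorted cells against activated T cells.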